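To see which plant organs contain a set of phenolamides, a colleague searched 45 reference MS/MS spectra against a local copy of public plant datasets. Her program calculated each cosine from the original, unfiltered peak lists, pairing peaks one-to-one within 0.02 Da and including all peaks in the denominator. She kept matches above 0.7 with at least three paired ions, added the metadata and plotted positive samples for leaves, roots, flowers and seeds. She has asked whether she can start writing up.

Yes, her counting approach is sound. Repository searches can greatly overcount when an indexed tool scores simplified spectra, probably because peaks that would contradict a match are hidden. In that case, every hit must be rescored against its raw spectrum. Her program scored the original, complete peak lists from the outset, so there is nothing for a second pass to correct. She can keep her hit table and finish in the ordinary way.

1. Describe the scoring. The methods should give the mass tolerance, intensity scaling and both cutoffs, and say that unfiltered spectra were used. Readers will then know what the cosine represents.

2. Look at mirror plots near the threshold to judge whether the cutoffs suit these compounds. Any sparse references, such as sodium adducts with only two ions, need manual review because they cannot meet the three-ion requirement.

3. Estimate structural ambiguity. She should search her 45 spectra against established libraries at the same thresholds, ignoring putative entries. Each match is classed as the same compound, an equivalent ion such as a water-loss fragment, an isomer or a different structure. She then reports the fraction of her hits whose query matched either of the last two classes. Because libraries cover only known structures, this is a lower bound on ambiguity and should not be called a false discovery rate.

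4. Present the organ counts as plotted. The caption should say that the unit is samples. She should also check whether the pattern tracks instrument type, since instruments resembling hers may match more readily.

5. Word the conclusions as putative detections. An organ without matches may still contain the compound. Any identification central to the paper should be confirmed against a standard under identical conditions, for example with retention time within 0.1 minutes and, where measured, collision cross section within 2%.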